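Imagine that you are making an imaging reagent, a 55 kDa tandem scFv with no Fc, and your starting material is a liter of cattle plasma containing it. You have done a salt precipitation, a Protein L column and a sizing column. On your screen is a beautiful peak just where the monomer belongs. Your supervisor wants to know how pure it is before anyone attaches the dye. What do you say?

Answering from peak area could count cow protein as product. Protein L supposedly ignores bovine immunoglobulin, yet its eluate can hold IgG, albumin bound to your fragment, and a roughly 50 kDa kappa species that travels inside that beautiful peak. So exploit the missing Fc. Before sizing, send the neutralized eluate through Protein G. The IgG sticks, and you collect what runs out. Kappa can still remain, so choose your sizing fractions using silver-stained nonreducing gels that separate 50 from 55 kDa, and blot for albumin. Then you can talk about purity.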